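At pH 5.8, a drug dispersed in the polymer HPMCAS-HF can release well. Nearer pH 5, which a fed monkey's intestine may reach, the polymer barely dissolves and the drug probably crystallizes, so the standard test overpredicts absorption. Performance at one conventional setting need not carry over to the animal.

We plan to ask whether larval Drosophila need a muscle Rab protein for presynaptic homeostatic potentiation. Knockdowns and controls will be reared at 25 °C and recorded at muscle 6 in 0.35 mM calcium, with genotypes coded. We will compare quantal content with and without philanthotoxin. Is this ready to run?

Here too, one bench condition stands in for life, although the candidates may respond differently to it.

| Part | Drug test | Synapse |
|---|---|---|
| Candidates | Formulations | Genotypes |
| Default | pH 5.8 | 0.35 mM calcium |
| Animal | pH 5–6 | About 1.5 mM |
| Risk | Release overrated | Compensation underrated |

The plan could therefore make a dispensable gene look essential. Potentiation that is wholly absent in low calcium can return at physiological calcium, even in muscle knockdowns with normal baseline release. The mechanism is unknown, and some mutants never recover.

Add all four groups at 1.5 mM, using two-electrode voltage clamp and unchanged magnesium. Then apply toxin at 0.3 mM and record immediately after switching to 1.5 mM. If the knockdown compensates fully, report calcium-sensitive expression with apparently intact induction.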